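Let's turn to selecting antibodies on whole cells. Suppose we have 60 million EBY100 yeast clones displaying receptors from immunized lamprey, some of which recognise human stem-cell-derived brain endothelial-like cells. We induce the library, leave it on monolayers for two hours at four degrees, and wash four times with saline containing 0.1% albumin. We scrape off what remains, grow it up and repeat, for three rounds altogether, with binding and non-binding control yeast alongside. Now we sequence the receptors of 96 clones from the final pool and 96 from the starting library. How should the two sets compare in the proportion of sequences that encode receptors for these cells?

Panning responds to whether a yeast cell stays attached through four washes and then regrows, while sequencing reports only which receptor it carries. The two agree as long as attachment mainly depends on that receptor.

A spontaneous adhesive mutant could break this link by carrying an irrelevant receptor through each round. Among 60 million clones, a few such mutants may exist. However, EBY100 is ordinarily poorly adherent to mammalian monolayers, and the mutants would have to rival genuine binders in both abundance and retention. As rough estimates, they might start at one in a million to one in a hundred thousand, whereas binders in an immune library might be one in ten thousand or considerably more. Each binder also displays tens of thousands of receptors, giving strong multivalent attachment. Mutants would need a sustained advantage to overtake them in only three rounds, and those arising during regrowth would start further behind. The non-binding control would reveal general stickiness or poor washing, though not a rare mutant within the library.

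Receptors that bind exposed plastic or coating could also be retained. Confluent monolayers and albumin limit that route, so it is more likely to contribute a minority than to displace the cell binders. If there were no cell binders at all, recovery would probably stay near the negative control, or rise through clones that also stick to cell-free wells. Here, binders are known to be present.

The final 96 should therefore contain a much higher proportion of sequences encoding receptors for these cells, plausibly a majority, with repeated sequences or related families. The starting 96 should be diverse and contain few or no binders. Even a rough 20- to 100-fold enrichment per round would lift one in ten thousand to a large share of the pool. The exact fraction would come from testing individual receptors in fresh yeast or as soluble proteins.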